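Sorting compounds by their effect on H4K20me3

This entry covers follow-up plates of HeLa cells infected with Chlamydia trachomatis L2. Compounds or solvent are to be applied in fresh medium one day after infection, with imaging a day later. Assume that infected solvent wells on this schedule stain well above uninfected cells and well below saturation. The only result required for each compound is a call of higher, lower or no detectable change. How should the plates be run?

1. Replace the medium as usual. Feeding at 24 hours partly suppresses later hypermethylation, which matters when you need infection's full effect or have little signal left. Here you need only a direction, and the signal is ample.
2. Match medium, solvent concentration and timing across wells, so that only the compound differs.
3. Stain and image the wells together, so that intensities are comparable.
4. Make each call against the refreshed infected solvent wells, since shifts in either direction remain detectable against them.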